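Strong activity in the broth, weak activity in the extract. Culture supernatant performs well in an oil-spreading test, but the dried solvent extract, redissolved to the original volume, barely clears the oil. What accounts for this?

Most likely the surfactant is in your extract but hasn't gone back into solution. Rhamnolipids and many lipopeptides extracted from acidified broth come out in their poorly soluble acid form, and can stay as a film on the tube in plain water. Redissolve in dilute bicarbonate or phosphate buffer at pH 7.5 to 8, warm gently, sonicate, and check the final pH, since carried-over acid can lower it.

The next possibility is that it never entered the solvent. Acidic surfactants need a low pH and two or three extractions, and can get trapped in solid at the interface. For rhamnolipids going into ethyl acetate, start at about pH 3, since too much or too little acid can thicken that layer. The best value may vary with the medium, so try pH 2 to 5 if the layer persists. Lipopeptides often recover better if you chill the broth overnight at about pH 2 and extract the pellet with methanol. Less often, the activity comes from a protein or polymer that solvent leaves behind or denatures, in which case use ultrafiltration or ammonium sulfate precipitation.

To tell these apart, extract a fresh portion and keep everything. Test the extract, the spent aqueous layer and any interface material, each free of solvent, at the same pH and original volume. Run untreated supernatant alongside, plus uninoculated medium in case an antifoam or Tween is causing the clearing.

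If every fraction is weak, recombine them. Restored activity means it was split between fractions or needs the broth's salts. If it stays weak, shorten the acid exposure and dry below 40 °C.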